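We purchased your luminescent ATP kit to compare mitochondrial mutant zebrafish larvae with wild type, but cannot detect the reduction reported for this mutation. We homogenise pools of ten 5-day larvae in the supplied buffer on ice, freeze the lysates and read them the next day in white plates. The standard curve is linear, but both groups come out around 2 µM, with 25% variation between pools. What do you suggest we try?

ATP loss during preparation is the likeliest problem, because ATPases can survive lysis and act during homogenisation and thawing, masking a difference.

Snap-freeze drained larvae immediately, homogenise in cold 0.5 M perchloric acid, spin, and neutralise with potassium carbonate. Remove the precipitate, dilute at least tenfold and read against standards in matching solution. Alternatively, heat larvae at 95 °C for five minutes in preheated Tris-EDTA.

Compare both preparations first on wild type, spiking duplicates with ATP at homogenisation and just before reading. Losing only the early spike indicates degradation, whereas a low late spike indicates inhibition, which dilution should fix.

Use about eight pools of confirmed mutants and eight of siblings, normalised to pellet protein. If recovery is good but the groups still match, try the published age or 6 to 7 days, when yolk is depleted.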